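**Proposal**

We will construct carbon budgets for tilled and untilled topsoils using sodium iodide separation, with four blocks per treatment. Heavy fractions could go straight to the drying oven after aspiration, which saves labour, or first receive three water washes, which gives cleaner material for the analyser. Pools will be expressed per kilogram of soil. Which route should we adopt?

**Review**

The second route buys purity by throwing something away. That is safe only if the waste holds negligible analyte; otherwise totals drop, perhaps unevenly. Spinning debris out of worm homogenates, for example, also removes membrane-bound proteins, and can make one strain seem deficient in a protein it has in full. Your wash water would act like that spin, lowering the mineral-associated pool and possibly distorting the tillage effect.

Adopt the first route. Sodium-saturated heavy fractions give up organic matter on washing, amounting to about a tenth of the soil's carbon after three rounds. Please specify drying unwashed at about 50 °C, grinding the entire pellet and storing it in a desiccator. Residual salt does not bias the pool if you multiply concentration by salt-inclusive mass and divide by starting dry soil mass. It must contain no C or N, however, so assay the powder first, and agree halogen trapping with the analyser's operator.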